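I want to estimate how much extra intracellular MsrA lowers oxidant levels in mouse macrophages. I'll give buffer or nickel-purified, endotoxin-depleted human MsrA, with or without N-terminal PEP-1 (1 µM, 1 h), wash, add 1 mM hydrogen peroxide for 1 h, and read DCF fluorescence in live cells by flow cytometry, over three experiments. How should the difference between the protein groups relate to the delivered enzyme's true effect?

During the first hour, a macrophage given PEP-1-MsrA binds the protein and internalizes it, with some reaching the cytosol. A cell given plain MsrA also drinks some in, which could shrink the contrast. However, fluid-phase cargo goes mostly to lysosomes, away from the cytosolic thioredoxin that MsrA needs for recycling. It would have to escape at a rate approaching that of the fusion to matter, which is unlikely, and the buffer group would reveal any such effect.

The fusion might also fold or work differently. A short N-terminal extension is unlikely to disrupt the catalytic domain, and since the unfused protein contributes little inside the cell, the two need not have identical activities. A somewhat slower fusion would simply deliver less activity, whose effect would still be measured.

After the wash, the cell meets peroxide within minutes, and the following hour is probably too short to clear most of the delivered protein. Peroxide enters within seconds, oxidizes peroxiredoxins and draws on thioredoxin and NADPH. MsrA turnover may be restricted at first, recovering as the cells consume the bolus. That limits the benefit, but it is part of the enzyme's true effect under this challenge. Most macrophages should still have intact membranes at one hour, and the live gate removes those that have leaked dye. While awaiting the cytometer, each cell carries a cumulative record of probe oxidation, so matched dye loading and prompt reading preserve the comparison even if the peroxide has gone.

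The difference between the protein groups should therefore track the delivered enzyme's true effect reasonably well, with no large built-in bias. Plain MsrA should lie near buffer, and any protection should appear as lower fluorescence with PEP-1-MsrA. The result is best reported as a relative change in DCF-detectable oxidation, since the dye does not measure peroxide concentration directly.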